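Anyone sequencing banana plantlets from one tissue culture line would expect them to share their real mutations. In fact, they can carry different large deletions, which vanish when only unanimous findings are kept. Examining each plantlet separately against the parent brings them back. The general danger is that a filter built on an expectation returns data that seem to confirm it.

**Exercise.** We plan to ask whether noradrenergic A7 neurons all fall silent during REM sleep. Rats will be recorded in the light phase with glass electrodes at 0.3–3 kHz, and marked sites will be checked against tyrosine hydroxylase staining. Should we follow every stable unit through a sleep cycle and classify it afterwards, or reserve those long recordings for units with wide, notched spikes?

**Solution.** The second approach makes resemblance to an ideal a condition of being studied. Under such a condition, authentic variants drop out, and what remains looks more uniform than its source. Demanding a wide, notched spike is like demanding unanimous plantlets, and the unnotched neurons are the lost deletions. We might skip most of the relevant cells and still announce that all fall silent. Worse, sequence files can be reanalysed, whereas an abandoned neuron leaves no sleep record.

Follow every stable unit. Putative noradrenergic spikes often lack the notch and share their range of durations with other cells, but their trough is disproportionately late.

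Average each unit's spikes and orient the main peak upward. Time the zero crossing after that peak (D2) and the following trough (D3) from the same onset. Ordinary spikes should give D3/D2 near 1.5, and candidates exceed about 1.7. This boundary rests on limited evidence, so adjust it to any gap in your histogram while blind to sleep firing. Accept candidates located among stained neurons, and only then examine their REM activity.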